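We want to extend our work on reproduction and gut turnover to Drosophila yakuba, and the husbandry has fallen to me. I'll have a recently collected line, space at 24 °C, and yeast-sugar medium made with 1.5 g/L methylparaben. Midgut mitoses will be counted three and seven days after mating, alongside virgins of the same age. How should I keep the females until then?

One arm of this experiment will share its quarters with a growing family, and the other won't. When a manipulation changes the inhabitants of a container, it can change the microbes too, and any tissue sensitive to them then receives a second, unplanned treatment.

In melanogaster that burden can fall on virgins. Their food may develop slime, probably through lack of larval burrowing, and their gut stem cells become more active. I don't know whether yakuba vials behave likewise. If they do, I'll underestimate the mating response or miss it entirely.

I'll choose the routine by what keeps the virgin food clean. A week's pilot at the final density and temperature, with transfers every two days and daily inspection, should reveal any sticky sheen. If there is none and mitoses are few, the recipe stays. Otherwise I'll raise methylparaben to about 3 g/L in both arms, with equal solvent. That dose is borrowed from bench experience in another species, so I must check survival and egg output. If film persists, both arms go to daily transfers before I interpret any lack of difference.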